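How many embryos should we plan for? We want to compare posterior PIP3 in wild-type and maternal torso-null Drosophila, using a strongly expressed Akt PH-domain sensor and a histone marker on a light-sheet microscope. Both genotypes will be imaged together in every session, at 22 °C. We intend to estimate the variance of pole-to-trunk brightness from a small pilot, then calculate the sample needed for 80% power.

Best answer: Day-to-day variation is what people usually raise, but having both genotypes in each session keeps it from posing as a genotype effect.

Your calculation assumes, though, that an overexpressed binder will leave a region when its ligand declines. If something else can hold it there, the expected difference may shrink or change sign. Replication only makes that misleading number more precise.

A different PIP3 sensor, strongly expressed GFP:Grp1[PH], remains enriched at the poles without Torso and even appears to spread, possibly because it turns to other lipids. I can only suspect the same of yours, but the Akt domain isn't exclusive to PIP3 either. You could run a well-powered experiment and wrongly find that Torso contributes nothing.

Settle the measurement before the sample size. With Grp1, the useful one is the membrane-to-cytoplasm ratio of individual pole buds, which is lower in mutants at cycle 10 metaphase but not 150 seconds beforehand. That timing rests on little data and needs rechecking for your sensor.

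In the pilot, take stacks every 30 seconds through that metaphase and the preceding 300 seconds. If the light sheet can't resolve bud rims, mount embryos posterior end down under a 60× oil objective. Align the movies on metaphase, and put a general membrane marker through the same analysis, where a matching change would suggest geometry. Then fix one comparison time, average the buds within each embryo, and use the variance between those embryo averages to calculate how many new embryos you need.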